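Extract an empty plasmid with the detergent Triton X-114, and it can lose most of its ability to slow mouse tumours. The DNA sequence hasn't changed. What has gone is probably an immune stimulant carried over from the bacteria that made it.

Or treat blood cells with the protein alpha-1-antitrypsin. Their filtered medium curbs an inflammatory signal with one manufacturer's product and scarcely with another's, probably reflecting a thiol freed in purification. The mechanisms differ, but in both cases the activity depends on how the material was prepared.

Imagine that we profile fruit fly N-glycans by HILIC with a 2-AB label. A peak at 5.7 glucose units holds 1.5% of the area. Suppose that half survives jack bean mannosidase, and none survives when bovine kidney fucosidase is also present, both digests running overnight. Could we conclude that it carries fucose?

Once again we'd be attributing to a named molecule whatever its preparation does. Our fucosidase, like the plasmid, can retain something from its source, in this case up to about 0.2% β-N-acetylglucosaminidase. Overnight, that is apparently enough to uncap a minor GlcNAc-terminated glycan so that mannosidase finishes it. We would count fucose where none exists.

So withhold the assignment, and digest another aliquot with glucosaminidase alone. If this is Man4GlcNAc2 with one extra GlcNAc, it should move to about 5.2. Losing core fucose gives a similar step, so check the mass too: GlcNAc contributes 203.08 daltons and fucose 146.06. Count the peak only if its composition requires fucose.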